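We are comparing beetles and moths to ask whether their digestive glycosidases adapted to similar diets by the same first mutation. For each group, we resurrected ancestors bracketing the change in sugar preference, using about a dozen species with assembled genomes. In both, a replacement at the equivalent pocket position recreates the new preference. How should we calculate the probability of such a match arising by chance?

Hold off on the probability, because it assumes that both replacements occurred on the branches you assigned them to. A residue useful in both beetles and moths might also have evolved repeatedly within each. With a dozen species, those later gains can collapse onto the stem. Your assays would look identical even if different, weaker mutations started the two shifts.

Search insect transcriptomes and genomes for every usable homolog, concentrating on early-diverging species within each lineage and on close outgroups. Redo both trees, all four ancestors and the substitution lists. Check posteriors at the bracketing nodes, count gains, and vary the sampling depth to see whether the assignments settle. Early lineages without the residue, alongside separate younger clusters with it, are the main warning sign.

Next, test the revised candidates individually and jointly in each revised older enzyme, repeating the best in another reconstruction. Calculate your probability only for changes whose timing and effect both survive. The match may be real, but so far you have shown only that the same replacement is sufficient in both backgrounds.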